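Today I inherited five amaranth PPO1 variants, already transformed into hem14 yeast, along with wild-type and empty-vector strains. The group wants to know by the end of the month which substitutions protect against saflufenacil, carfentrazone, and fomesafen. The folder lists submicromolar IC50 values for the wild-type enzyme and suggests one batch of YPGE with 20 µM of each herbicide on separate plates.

My first job is to find plates on which wild type fails. At 20 µM it could grow happily, making all five variants look protected. I should budget for hundreds of times the enzyme IC50.

I also need to split that batch, because acidity helps saflufenacil and hinders carfentrazone. Meeting at pH 5 would leave only a fifth as much uncharged saflufenacil as pH 3, and that is probably the form that enters cells.

I'll adjust the autoclaved, cooled medium to pH 3 or 6 and try doubling doses on wild type in both. My best guesses are 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone, though our promoter and inoculum could shift them. Once wild type barely grows, I'll compare four independent transformants per variant, each against its own growth at the same pH and DMSO level without herbicide.

Fomesafen may do nothing at either pH. In that case I'll mark its plates uninformative and request enzyme measurements.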